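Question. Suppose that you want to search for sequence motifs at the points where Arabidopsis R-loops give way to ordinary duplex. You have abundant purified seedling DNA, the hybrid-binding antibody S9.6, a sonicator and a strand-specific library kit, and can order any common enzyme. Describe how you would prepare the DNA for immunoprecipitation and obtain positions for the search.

Model answer. Fragment ends will stand in for the borders of a natural structure. Whenever that substitution is made, the preferences of the cutting tool can pass for biology. The tool has to reach the border and also leave the interior whole enough to be collected.

Restriction enzymes leave most peak edges at their own recognition sites, which a motif search could simply rediscover. Sonication alone gives random ends. A nuclease that recognises unpaired DNA is therefore needed, but which one works is a matter of experience. The obvious candidate, S1, shifts boundaries and degrades the strand-specific map, plausibly through attack on the hybrid. The search would then be centred on the wrong bases.

Mung bean nuclease is the one to order, because it takes away the displaced strand and cuts at the junctions with little harm to hybrids. Incubate the DNA with 5 U in 100 µl at 37 °C overnight, extract with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate and sequence. Confirm that RNase H pretreatment abolishes the signal. Finally, search in windows around pileups of read starts, since sonication scatters additional ends and each genomic edge is an average across cells.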